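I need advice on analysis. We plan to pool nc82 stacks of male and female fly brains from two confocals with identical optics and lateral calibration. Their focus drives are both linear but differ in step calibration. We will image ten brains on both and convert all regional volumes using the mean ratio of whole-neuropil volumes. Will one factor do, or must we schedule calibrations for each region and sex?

You are using a total to speak for its parts, which fails when some parts change and others hold still. Sex differences are like that. The enlarged male arch, ring, lateral junction and pars intercerebralis region hardly affect total volume, although they let a trained eye sex raw stacks almost perfectly.

Such masking requires unequal proportional changes, however, and your instruments cannot produce them. A linear difference in focus steps stretches every depth by the same factor, and therefore every volume, whether it belongs to a male's arch or a female's antennal lobe.

One factor will do. Calculate the whole-neuropil ratio for each of the ten brains, take the mean, and apply it to all regions in both sexes as planned.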